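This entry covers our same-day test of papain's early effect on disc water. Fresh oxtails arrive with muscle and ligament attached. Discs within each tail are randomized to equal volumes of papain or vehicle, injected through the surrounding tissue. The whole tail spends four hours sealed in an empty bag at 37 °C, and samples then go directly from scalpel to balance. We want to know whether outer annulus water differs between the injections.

1. Confirm the handling, because it determines the reference. When isolated discs swell freely in culture, control outer annulus can rise above fresh water content, so papain discs seem dehydrated while remaining near native levels. Reports vary between labs, so check with same-animal day 0 discs whenever you culture. Here the discs stay inside the tail with no medium to absorb, so the ordinary vehicle comparison answers the question.
2. Dissect both groups at four hours, alternating between them, so that timing does not favor either.
3. Cut about 50 mg of outer annulus from a consistent position, because water content rises toward the nucleus.
4. Weigh immediately to limit evaporation, then lyophilize to constant mass so that residual moisture is not counted as solid. Water (%) equals 100 × (wet − dry)/wet.
5. Report papain minus vehicle with a confidence interval, accounting for tail because animals differ.
6. Assay glycosaminoglycan separately if you need to assess the matrix, because water content is an insensitive guide to damage.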